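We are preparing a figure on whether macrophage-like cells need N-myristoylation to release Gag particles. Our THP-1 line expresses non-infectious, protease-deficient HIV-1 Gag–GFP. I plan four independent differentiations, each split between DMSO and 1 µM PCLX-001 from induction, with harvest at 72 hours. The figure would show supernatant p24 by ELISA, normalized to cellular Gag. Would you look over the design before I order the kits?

Keep the cultures, but make pelleted Gag the readout. Under your conditions, supernatant p24 roughly triples while particle release becomes undetectable, so your figure would show blocked assembly as enhanced budding. Normalizing will not help, because cellular Gag stays the same. The ELISA counts antigen in any form, and the added signal probably comes from soluble Gag that failed to assemble.

1. Book an ultracentrifuge, and grow enough cells to have spare medium from both conditions.
2. At harvest, clear the supernatants at 3,000 g for 10 minutes.
3. Prepare a recovery control by spiking a treated sample with 4 ml of DMSO supernatant.
4. Spin the samples through 20% sucrose in an SW 55 Ti at 35,000 rpm for 1 hour at 4°C.
5. Take up each pellet in 100 µl and blot 30 µl for Gag.

The DMSO and spiked lanes must both show bands; otherwise, correct recovery or detection and repeat. Describe an empty treated lane as below detection, and build your release figure from the pellet blots.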